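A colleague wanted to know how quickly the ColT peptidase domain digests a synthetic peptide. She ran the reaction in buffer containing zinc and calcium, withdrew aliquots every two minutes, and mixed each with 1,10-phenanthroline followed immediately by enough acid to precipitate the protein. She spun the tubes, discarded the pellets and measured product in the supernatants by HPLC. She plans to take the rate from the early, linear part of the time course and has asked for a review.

Her plan is sound. Phenanthroline becomes a concern with this domain when the treated enzyme has to work again. Overnight exposure can cause a loss of activity that zinc, calcium or both fail to reverse, whereas EDTA-treated enzyme recovers when given the two together. Laboratories have had mixed results on that point, so anyone who needs recovery should try both chelators first.

Here the treated protein goes into the waste. The product being measured was made by enzyme supplied with both metals, before it met any chelator, and the acid takes care of activity that chelation alone might leave. Whether the inhibition could be reversed has no bearing on her rate, and switching to EDTA would gain her nothing.

She should convert peak areas to concentrations with a product standard, fit a line to the early points, and divide the slope by the enzyme concentration. The usual zero-time sample and enzyme-free blank will confirm that the stop works and that the peptide is stable. She can then report the rate as intended.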